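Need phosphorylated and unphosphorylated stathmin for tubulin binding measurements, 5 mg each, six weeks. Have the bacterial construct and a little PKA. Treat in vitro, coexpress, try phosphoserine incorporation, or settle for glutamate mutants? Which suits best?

I'd treat in vitro, which gives matched samples from one batch. PKA modifies Ser16 and Ser63, the sites that most weaken tubulin binding.

Purify about 20 mg and mock-treat half. Pilot 2 mg/ml stathmin with 1:200 PKA by mass, 1 mM ATP and 10 mM MgCl2 at pH 7.5 and 30 °C, following it overnight by Phos-tag. Stathmin is heat stable, so heat to kill PKA, separate forms by anion exchange and confirm by intact mass. Check the mock-treated half too, since E. coli can itself phosphorylate some recombinant proteins. Quantify by BCA or amino acid analysis, since stathmin barely absorbs at 280 nm.

- Coexpress PKA if your enzyme won't stretch and you can't buy more.
- Phosphoserine incorporation suits single sites, but yields are risky within six weeks.
- Glutamates are a last resort because they mimic phosphate only partly.

Ser25 and Ser38 would need a MAP kinase or CDK.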